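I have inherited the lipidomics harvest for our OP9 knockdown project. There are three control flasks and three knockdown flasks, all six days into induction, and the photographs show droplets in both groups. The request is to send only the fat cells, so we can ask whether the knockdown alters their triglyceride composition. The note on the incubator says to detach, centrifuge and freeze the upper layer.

I cannot count on that layer existing, and I might freeze only spilled oil. With OP9 at this age, I expect all stages in the pellet, from about 7 to 40 µm, many over 35 µm. Floating adipocytes can come from mouse ear mesenchymal, human marrow stromal or C3H10T1/2 cultures, but the variation is unexplained, so I must look at both fractions.

I will retain a mixed, unspun sample per flask, spin gently, and examine top, middle and bottom for nucleated, lipid-filled cells. Then I will compare each pellet's counts and diameters with its starting sample, especially above 30 µm. If big cells have vanished, I will look above the pellet for them and for oil from rupture. Pelleting is only qualitatively documented, and the knockdown might behave differently.

Any true floating layer gets harvested and washed. Pelleted adipocytes get gentle size separation on a calibrated micropillar array, since a conventional sorter could lose half or more of the largest. I will verify maturity by size and droplet pattern before freezing.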